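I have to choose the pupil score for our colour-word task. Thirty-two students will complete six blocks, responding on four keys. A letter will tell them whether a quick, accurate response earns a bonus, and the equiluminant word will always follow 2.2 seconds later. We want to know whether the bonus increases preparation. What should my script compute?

That unvarying interval lets people postpone the work until it's needed. Anything that registers work with a delay will then still be near its starting value at the deadline, although already moving.

Here the students will probably mobilise in the closing fraction of a second, with the pupil following behind. If I simply averaged late diameter against a pre-letter baseline, I could find nothing and dismiss an effective bonus.

The script should compute dilation rate, which is more sensitive to such preparation. I'll take cleaned samples from about 700 ms before the word to 300 ms after, adjusting the start to the pooled trace's last rise before viewing conditions separately. With size p and time t in seconds, the score is Σ(t − mean t)(p − mean p) / Σ(t − mean t)². I'll compare that slope between each student's bonus and no-bonus averages.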